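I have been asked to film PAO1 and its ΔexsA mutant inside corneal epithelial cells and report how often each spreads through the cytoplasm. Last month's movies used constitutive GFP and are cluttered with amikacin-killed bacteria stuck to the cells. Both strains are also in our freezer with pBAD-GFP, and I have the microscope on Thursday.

My instinct is to induce both after killing the outside bacteria. But arabinose induction of pBAD-GFP can reduce type III secretion (T3SS) and cytoplasmic spread. The mutant stays in vacuoles anyway, so I could make wild type resemble it while brightness, counts and host death look normal.

PAO1 therefore needs a T3SS-promoter GFP reporter instead. Only ΔexsA, which cannot activate that reporter, keeps pBAD-GFP.

I will infect at a multiplicity of 10, switch to 200 µg/mL amikacin with propidium iodide at 3 hours, and bring the mutant wells to 1% L-arabinose at 3.5 hours. I will image hourly from 4 to 20 hours and score location in invaded, dye-excluding cells, without comparing brightness between promoters.

The reporter misses T3SS-off bacteria and undercounts vacuolar ones, so my wild-type result must say "T3SS-expressing bacteria."

Evidence for the induction effect comes from one background and construct. Thursday had better be a pilot, comparing spread in PAO1 under each label to see how large the bias is here.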